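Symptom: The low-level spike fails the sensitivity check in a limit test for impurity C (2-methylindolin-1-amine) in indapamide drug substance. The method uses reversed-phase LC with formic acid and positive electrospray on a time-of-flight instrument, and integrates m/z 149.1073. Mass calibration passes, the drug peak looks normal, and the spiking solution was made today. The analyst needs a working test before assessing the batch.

Look at m/z 147.0917 before cleaning the source or injecting more sample. Impurity C oxidises easily and can be recorded mostly as [M+H−2H]⁺, leaving the method to integrate a minor ion.

Acquire the fresh standard in full scan with the collision energy low. Plot 147.0917 and 149.1073 separately, starting with windows of ±0.003 Da. Repeat in spiked drug substance and adopt whichever gives the best repeatable signal-to-noise ratio. Expect the lighter ion to win, although this expectation comes from a single instrument and the size of the gain is unknown. Do not fail a low spike because the weaker ion is invisible.

Next, make retention time a condition of identification. The oxidation product 2-methylindol-1-amine protonates to the same formula as the lighter ion, so extra resolving power cannot help. Inject it too if you have it. Two traces that coelute with the same shape suggest oxidation after the column, while a separate peak suggests another compound.

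Before testing batches, confirm that response and ion ratio hold steady across concentrations, matrix and the injection sequence.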